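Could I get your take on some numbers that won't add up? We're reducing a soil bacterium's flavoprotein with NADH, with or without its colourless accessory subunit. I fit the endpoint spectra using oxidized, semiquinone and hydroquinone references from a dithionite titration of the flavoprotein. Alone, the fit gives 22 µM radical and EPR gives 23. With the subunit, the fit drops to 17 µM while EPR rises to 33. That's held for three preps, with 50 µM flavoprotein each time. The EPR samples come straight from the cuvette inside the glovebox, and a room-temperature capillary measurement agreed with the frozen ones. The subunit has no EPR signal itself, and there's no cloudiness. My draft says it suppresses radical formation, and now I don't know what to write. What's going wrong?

Most likely the subunit changes the radical's spectrum, so your references no longer apply. Trust the EPR, which shows radical rising from 46% to 66%. Binding may weaken the radical's absorbance or convert some neutral semiquinone to the anionic form. Either can make your fit undercount, though neither is proven here.

1. Make semiquinone anaerobically with dithionite, then add subunit without further reductant. Compare with the dilution-corrected sum of the separate spectra. A rapid drop at constant spin count indicates an optical effect of binding.
2. Inspect the residuals. Anionic radical absorbs strongly near 370 to 400 nm and weakly at 580 to 620 nm.
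3. Compare EPR linewidths, expecting about 1.9 mT for neutral and 1.5 mT for anionic radical.
4. Repeat the dithionite titration with subunit present, calibrate against EPR, and refit. This also covers simple band shifts.
5. If residuals persist, add NAD⁺ to the reduced complex to test for charge-transfer absorbance.

For now, write that the subunit increases semiquinone accumulation, as measured by EPR.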